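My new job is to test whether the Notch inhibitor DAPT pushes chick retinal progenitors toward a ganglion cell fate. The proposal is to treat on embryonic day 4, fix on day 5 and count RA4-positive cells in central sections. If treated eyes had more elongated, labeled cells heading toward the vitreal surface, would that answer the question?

It wouldn't, because RA4 here marks precursors of all the neuronal classes. I can't sort them by outline or depth either, as amacrine and horizontal precursors travel vitreally too. I'll have to call that tally mixed precursors and young neurons.

For ganglion cells, my first thing to try is Islet1, leaving out anything with Prox1 to remove horizontal cells. But DAPT may hurry differentiation along, so Islet1-positive cholinergic amacrine cells could already be present on day 5. I'll therefore add choline acetyltransferase in both groups and score Islet1-positive cells that lack both it and Prox1.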